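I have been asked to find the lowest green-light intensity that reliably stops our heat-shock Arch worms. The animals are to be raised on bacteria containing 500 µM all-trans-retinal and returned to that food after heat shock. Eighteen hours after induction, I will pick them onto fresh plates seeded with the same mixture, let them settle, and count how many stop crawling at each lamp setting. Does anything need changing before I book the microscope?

The transfer deserves a moment's thought, since moving induced worms can wipe out this response. That happens when they go onto food without retinal at heat shock or within about 3 hours of it. They then fail to stop under green light, however well they were fed while growing. In an intensity series, I could easily blame that on a weak lamp.

But my fresh plates carry the same supplemented bacteria as the old ones. The worms have retinal during growth, recovery and testing, so picking them across withdraws nothing.

What about the hour? Paralysis develops slowly, levels off about 12 hours after induction, and fades during the second and third days. At 18 hours I am comfortably on the plateau, and I can expect roughly nine in ten to stop with ample light. Differences between settings should therefore tell me about the light.

There is no reason to postpone the move or add a separate feeding step. I will book the microscope for 18 hours after heat shock and run the series as written.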